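Someone imaging neurons that seldom fire would naturally want lots of a very sensitive calcium indicator. My reading says otherwise. In the mouse dentate gyrus, heavy expression of slow indicators makes cells more excitable, possibly through calcium buffering. Seizures can appear weeks later and subside before the final inspection.

Retinal physiologists have a related trouble. Under urethane anaesthesia, the spontaneous oscillation of a degenerating mouse retina gives a beautifully narrow peak, but at too low a frequency. Nobody knows why. In each case, something given to every animal to allow recording changes the activity recorded, and a good signal conceals it.

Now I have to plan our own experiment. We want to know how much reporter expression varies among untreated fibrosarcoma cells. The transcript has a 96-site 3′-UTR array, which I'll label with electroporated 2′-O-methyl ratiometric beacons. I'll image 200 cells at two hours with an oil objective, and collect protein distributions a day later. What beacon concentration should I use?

My "untreated" cells will all contain a probe bound to a working molecule, and whatever it does will pass for their own behaviour. The beacon matches the indicator or anaesthetic, expression matches neural activity, and crisp spots would be my reassuring signal. I can't borrow a mechanism from either case. The particular fact here is that 1.6-4.8 µM raises this line's mRNA and protein at 24 hours, probably by protecting the transcript. I'd report an elevated distribution as the natural one.

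The retinal remedy is to swap agents, but mine is closer to the indicator's: use less. Detection stops improving at around 0.4 µM, and up to 0.8 µM leaves expression apparently untouched. I'll confirm the plateau with a dilution series scored against coding-region FISH at five hours. As an independent test, I'll measure RNA by quantitative RT-PCR and protein by flow cytometry at two and 24 hours, against mock-electroporated cells. I'll then use the lowest concentration that passes both tests.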